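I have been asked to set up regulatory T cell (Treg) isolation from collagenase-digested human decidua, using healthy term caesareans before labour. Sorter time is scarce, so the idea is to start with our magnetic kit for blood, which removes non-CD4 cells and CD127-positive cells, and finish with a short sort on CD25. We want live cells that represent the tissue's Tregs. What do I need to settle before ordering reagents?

First, I must take out the CD127 depletion. Some Tregs in digested term decidua carry CD127, so the beads could remove them, just as a CD25-high CD127-low gate drops any above its threshold. Testing the final tube for purity would tell me nothing about cells left on the magnet.

I can't select on FOXP3 or Helios, since staining them means fixing the cells. CD26 gives me a workable surface marker, because it is low on decidual Tregs and expressed on conventional cells. Within live CD4+ T cells, I'll call CD25-high CD26-low cells Tregs and CD25-low/intermediate cells conventional.

Labs get differing results here, and I can't assume CD26 beats CD127. I'll therefore stain an undepleted aliquot for CD4, CD25, CD26 and CD127, fix it, and add FOXP3 and Helios. With one CD25-high cutoff, I'll ask two things of each Treg gate: what share of its cells are double-positive, and what share of all double-positive CD4+ cells does it catch?

I'll order the CD26 antibody and give the first digest to that comparison.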